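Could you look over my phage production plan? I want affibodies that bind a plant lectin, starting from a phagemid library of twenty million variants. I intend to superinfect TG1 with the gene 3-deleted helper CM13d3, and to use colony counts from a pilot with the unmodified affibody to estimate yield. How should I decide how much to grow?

First superinfect small duplicate cultures of the actual library and its parent side by side, and titer both. With this helper, RECK CC4 libraries yield several logs less than their parent, although that isn't established for affibodies.

If the titers are similar and cover your library, keep superinfection and size the culture from copies per clone = library titer × volume / twenty million. If the library is logs lower, try electroporating its plasmids into DH5alpha already carrying CM13d3. Switch if titer recovers and you get about sixty million transformants.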